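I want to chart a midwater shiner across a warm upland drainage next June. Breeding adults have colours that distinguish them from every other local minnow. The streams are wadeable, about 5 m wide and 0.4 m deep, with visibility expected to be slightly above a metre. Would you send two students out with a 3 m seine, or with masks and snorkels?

The choice is between catching and watching a mobile animal when watching seems barely feasible. It is tempting to count poor conditions against the observer alone. But they can hinder capture too, so the apparently cautious option may overlook more.

For chub, dace and bass, that is how it works out. Seine detection falls with clarity, and snorkeling tends to stay ahead even near 1 m visibility, perhaps because fish can avoid a net without leaving sight. Your shiner shares their open-water habits, so I suspect that seining would make its range look too small. Extending this to another minnow is an extrapolation, however.

I would provisionally choose snorkeling, and test the choice early. At several reaches of 100 to 200 m, have the students confirm visibility above 1 m, snorkel upstream at about 2 m per minute, and only afterwards seine, since netting disturbs the site. Repeat on a second date and compare detection estimates with their uncertainty. If my suspicion is right, the seine should miss the shiner more often, and you can snorkel the remaining reaches, at least twice each.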